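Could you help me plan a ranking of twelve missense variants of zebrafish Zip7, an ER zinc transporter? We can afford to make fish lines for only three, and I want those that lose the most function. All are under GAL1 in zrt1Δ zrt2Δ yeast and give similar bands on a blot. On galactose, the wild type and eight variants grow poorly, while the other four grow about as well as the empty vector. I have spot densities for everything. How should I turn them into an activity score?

Poor growth in this host can be a sign of transport, because an ER ZIP can apparently release more zinc than the cytosol tolerates. A score that rewards growth could therefore be upside down, and your four healthy variants may be the inactive ones. Treat activity as unresolved until you know which way the scale runs.

First, spot wild type, variants and vector on galactose with and without 20 µM TPEN, reducing it if the vector falters. TPEN reaches intracellular zinc, while EDTA acts mainly on the medium. Look for wild-type spots that become denser in absolute terms. Ratios to the vector can mislead, as they also rise when the vector is inhibited. Real improvement supports zinc excess, since chelation should not cure a general expression burden.

If you have capacity, include 3 mM ZnCl₂, as milder doses may be uninformative. Further inhibition corroborates the rescue, but on its own it might be an unrelated second stress, and it does not imply surface expression. If zinc helps, suspect ER depletion. If neither treatment changes growth, do not score transport from these spots.

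Once wild type is rescued, rank the variants by how much of its TPEN-reversible defect they retain, and shortlist those retaining least.

Then test the shortlist, wild type and vector in induced cultures. Active protein should lower a ZRT1 promoter-luciferase signal, which runs opposite to cytosolic zinc. It should also lower alkaline phosphatase, an indirect gauge of secretory zinc, read as p-nitrophenyl phosphate hydrolysis at 405 nm with matched lysate protein. Inactive variants should resemble the vector in both.

Describe rescue by itself as "consistent with zinc transport into the cytosol," and be firmer if zinc sensitivity and both assays agree. The precedent is just one ZIP, measured indirectly, so include a transport-dead control, plus zinc add-back because TPEN binds other metals. Check localization separately, as growth cannot establish it. Finally, your fish may suffer for a different reason, such as zinc trapped in the ER.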